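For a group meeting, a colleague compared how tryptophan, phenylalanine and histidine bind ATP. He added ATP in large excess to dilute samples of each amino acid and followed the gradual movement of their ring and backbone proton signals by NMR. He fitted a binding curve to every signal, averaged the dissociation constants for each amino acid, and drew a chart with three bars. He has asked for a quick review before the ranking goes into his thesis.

The individual fits are useful diagnostics, but the averages should go. A proton that scarcely moves, or moves almost linearly, can return an extreme Kd and reorder the bars by itself.

He should plot log Kd against maximum observed shift change for every proton. If the large, plateauing responses agree within an amino acid, he should fit its signals simultaneously to δ = δ₀ + Δδmax·L/(Kd + L), where L is ATP and only Kd is shared. This lets the informative curves dominate. The new chart should show that value, its bootstrap interval and a dot for each proton. An amino acid with no curvature gets no rank.

If large, plateauing responses conflict, they need separate apparent constants. He should first check reference drift, metals and pH, particularly because histidine's ring signals are very sensitive to protonation.

He should then recalculate the order with each proton withheld. Any comparison that reverses must be described as probe-dependent, with that proton identified. The thesis should also say that pooling remains unvalidated for amino acid–nucleotide binding, and any conclusion it relies on should be confirmed with a different technique.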